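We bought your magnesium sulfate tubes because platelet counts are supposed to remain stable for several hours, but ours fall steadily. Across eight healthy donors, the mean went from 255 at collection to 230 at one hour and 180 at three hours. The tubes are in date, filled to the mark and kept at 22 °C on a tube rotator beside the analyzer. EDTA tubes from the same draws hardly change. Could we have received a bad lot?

The rotator is a much likelier cause than a bad lot. Counts in magnesium sulfate are stable for about three hours when the tubes stand upright and still, but even gentle continuous rotation makes platelets clump and can produce a fall as large as yours. EDTA strips out the calcium that platelets need to bind each other, so those counts stay steady on the same rotator. Take the magnesium tubes off it, and don't use those later counts.

You can confirm this in an afternoon with two or three donors:

1. Draw four magnesium tubes and an EDTA control from each donor. Invert them gently eight to ten times straight away and take baseline counts.

2. Put two magnesium tubes on the rotator and stand two upright at room temperature, away from the analyzer's warm exhaust. If you have a second lot, add a matching set.

3. Count one rotated and one standing tube at one hour, and the other pair at three hours. Invert the standing tubes gently just before counting, because settled blood gives misleading results.

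4. Make films at three hours, check the feathered edge for clumps and review the platelet histograms. Look for groups of just three or four platelets too, since small aggregates do not always trigger a flag.

If the standing tubes stay within about 5 to 10% of baseline and the rotated ones fall, the lot is fine. Store the tubes upright and mix only at collection and just before analysis.

If the standing tubes also fall but a second lot holds, the lot becomes the likely cause. Set it aside and send us the lot number, analyzer model and paired results so we can investigate, keeping some unused tubes for testing. If both lots fall, check for slow draws or delayed initial mixing, and compare an optical or fluorescent count if your analyzer offers one, although neither recovers clumped platelets.

Meanwhile, count magnesium samples promptly, or use EDTA for donors who don't clump in it. Switching to citrate won't help, as it loses about as much when rotated. Judge stability against each tube's own baseline, since impedance counts can start somewhat lower in magnesium sulfate than in EDTA.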